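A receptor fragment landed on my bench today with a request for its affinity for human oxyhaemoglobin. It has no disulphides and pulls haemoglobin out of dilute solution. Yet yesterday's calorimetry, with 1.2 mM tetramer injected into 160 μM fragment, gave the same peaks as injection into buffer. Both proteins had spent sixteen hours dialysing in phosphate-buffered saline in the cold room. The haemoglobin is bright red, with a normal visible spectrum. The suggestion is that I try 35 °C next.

Those sixteen hours worry me more than the temperature. At this concentration, unprotected oxyhaemoglobin can lose binding overnight despite the cold, probably because its autoxidation products damage the interface. The spectrum only tells me about the haem. The pull-down used dilute protein, which could explain why it worked.

I will begin with new samples, as reductant may not rescue these. Both go into overnight dialysis at 4 °C with fresh 1 mM β-mercaptoethanol, so my two litres of buffer need 140 μL. Tomorrow I will repeat the run at 25 °C and subtract a complete haemoglobin-into-dialysate titration to account for tetramer dissociation.

For a cross-check, I will gel-filter fresh proteins into plain buffer and immediately put 700 μM fragment in the syringe and 30 μM haemoglobin in the cell, subtracting the fragment's dilution heat.

Oxidation is an inference from sparse evidence, so I am keeping yesterday's haemoglobin. A known binder that recognises only the protected batch would implicate the handling. Trying 35 °C makes sense only if the new samples also give nothing.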